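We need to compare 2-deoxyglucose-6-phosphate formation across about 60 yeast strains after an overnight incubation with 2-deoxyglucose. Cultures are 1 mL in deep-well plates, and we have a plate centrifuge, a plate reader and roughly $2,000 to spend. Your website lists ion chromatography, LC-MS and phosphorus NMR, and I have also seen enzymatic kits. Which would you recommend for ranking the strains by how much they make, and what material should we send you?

I'd use an enzymatic kit on your own plate reader, then send a few extracts for LC-MS confirmation. Choose a 2-deoxyglucose uptake kit that measures the accumulated 6-phosphate and suits your reader. Triplicates plus standards and controls need about three plates, so price those first and get a quote for confirmation with what remains.

Read the ODs, pellet the cultures at about 3,000 g for five minutes, and wash quickly with cold saline. Freeze the medium and wash. Extract the pellets in 200 to 300 µL of 75% ethanol at 80 °C for three to five minutes in a securely sealed plate. Spin, dry the extracts and redissolve in water, keeping half at minus 80 °C. Normalize to harvested OD, since 2-deoxyglucose inhibits strains unequally, and put a reference strain on every plate.

Pilot a few strains first at several dilutions, with spiked extracts and controls lacking 2-deoxyglucose. Overnight accumulation may far exceed the kit's range, and native glucose-6-phosphate can add background. If that background is troublesome, ask for an ion chromatography or LC-MS quote for the full set. Phosphorus NMR needs too much material for these cultures.

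In the pilot, also assay the medium and wash against standards in matching liquid. Despite its charge, the product might escape from cells stressed overnight, even in cultures that grow well. If a substantial share is outside, rank on the total amount in pellet, medium and wash per OD, and send all three.

Send the reserved cell extracts from six to ten strains spanning the ranking, plus an untreated control, on dry ice with their ODs and volumes.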